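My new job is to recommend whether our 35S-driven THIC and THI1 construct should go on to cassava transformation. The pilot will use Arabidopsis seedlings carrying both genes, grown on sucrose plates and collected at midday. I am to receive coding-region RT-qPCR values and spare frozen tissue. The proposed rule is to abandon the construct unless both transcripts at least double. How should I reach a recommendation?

That rule could kill a working construct. These seedlings can accumulate more than ten times the usual free thiamin with both transcript totals near wild type. The native genes probably quieten, offsetting the transgenes.

I will run transgene-specific RT-qPCR beside each total, checking that wild type is blank. Expression alone cannot establish yield, so I will also quantify thiamin, its monophosphate and its pyrophosphate by LC-MS/MS, expecting their molar sum to triple at most. I will recommend trying cassava if expressing lines gain total B1, even without doubled transcripts.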